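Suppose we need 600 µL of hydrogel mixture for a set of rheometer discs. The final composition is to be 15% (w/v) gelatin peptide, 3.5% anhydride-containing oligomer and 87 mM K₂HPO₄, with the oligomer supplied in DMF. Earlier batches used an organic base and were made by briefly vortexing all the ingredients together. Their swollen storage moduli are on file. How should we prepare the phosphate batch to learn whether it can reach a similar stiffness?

A disc's modulus depends on how evenly its ingredients were distributed while it cross-linked. Two processes matter here. Concentrated phosphate produces a precipitate on contact with peptide, and this takes time to redissolve. Meanwhile, cross-linking begins as soon as oligomer arrives. Vortexing everything together makes these processes overlap, giving an uneven, softer network. Adding phosphate last should also make them overlap, while reducing the base leaves fewer reactive amines. It follows that dissolution must finish before the oligomer enters.

Now work backwards. The oligomer supplies half the volume, so we need 300 µL at 7%. The other half must contain 30% peptide and 174 mM phosphate. At a 9:1 volume ratio, those stocks are 30%/0.9 = 33.3% and 174 mM/0.1 = 1.74 M.

Thus, mix 270 µL of peptide with 30 µL of phosphate thoroughly for at least 30 s, continuing until no cloudiness remains. Add the oligomer, vortex for 5 s and cast promptly.

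Direct evidence for this ordering is limited, so verify the swollen modulus against fresh organic-base discs.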